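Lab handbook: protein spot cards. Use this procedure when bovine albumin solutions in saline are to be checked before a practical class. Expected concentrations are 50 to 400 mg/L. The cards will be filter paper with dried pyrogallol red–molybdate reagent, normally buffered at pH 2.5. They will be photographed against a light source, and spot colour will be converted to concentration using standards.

The reagent here is pyrogallol red–molybdate, so the usual pH is correct. Tetrabromophenol blue and bromocresol green cards become two to three times more responsive to albumin in saline when buffered one unit higher, at pH 4 and pH 5 respectively. This reagent does not share that gain.

1. Buffer the reagent at pH 2.5. Going to pH 3 widens the linear range but adds no slope, and these samples need no extra range. At pH 4 the response becomes non-linear.

2. Apply equal volumes to the paper and dry fully, so that every zone holds the same amount of reagent.

3. Spot saline standards of 0, 100, 250, 400 and 500 mg/L in triplicate beside the samples. These bracket the expected concentrations in the same liquid.

4. Photograph all spots in one backlit frame, so that they share an exposure.

5. Fit a straight line to the standards, convert the sample readings, and label each bottle with its mean concentration from the pH 2.5 cards.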